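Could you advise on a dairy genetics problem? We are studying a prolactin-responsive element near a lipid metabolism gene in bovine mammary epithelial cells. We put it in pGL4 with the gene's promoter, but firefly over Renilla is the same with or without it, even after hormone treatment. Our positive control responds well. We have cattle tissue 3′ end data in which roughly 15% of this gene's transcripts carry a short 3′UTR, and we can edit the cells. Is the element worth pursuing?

Most people would next try a longer fragment or several tandem copies. Those constructs would still end in pGL4's SV40 polyadenylation site, which processes nearly all transcripts unaided. Some enhancers increase mature mRNA by making a weak site cleave better, and detecting that requires a weak site in the reporter. The evidence comes from very few genes and may not extend to cattle, but you can test it directly.

1. Take the proximal cleavage position from your tissue data. A short form below about 30% across most tissues, like yours, points to a weak site.

2. Make the decisive change. In both current plasmids, exchange the whole SV40 site for roughly 100 base pairs around the bovine site, preserving the processing elements on either side. Keep the native promoter, and omit the remaining UTR because it can alter decay.

3. Transfect all four plasmids in equal molar amounts, with and without prolactin, and normalize to Renilla. Calculate the element's fold effect for each ending. The SV40 fold estimates transcription, the proximal fold is net output, and proximal fold divided by SV40 fold estimates processing. Show all three, since a drop with SV40 alone raises the quotient.

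4. Verify any gain using linearized plasmids, DNase-treated RNA and random-primed reverse transcription. The qPCR ratio of sequence past the site to luciferase sequence should fall when the element accompanies the proximal site. Exclude a changed half-life with actinomycin D and a shifted start with 5′ RACE.

5. Delete the element and compare edited and unedited cells, before and after prolactin. Measure total mRNA and resolve the isoforms by northern blot. The element could change UTR choice without giving you more protein.

For now, record that you found no enhancement of transcription and have yet to examine processing.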